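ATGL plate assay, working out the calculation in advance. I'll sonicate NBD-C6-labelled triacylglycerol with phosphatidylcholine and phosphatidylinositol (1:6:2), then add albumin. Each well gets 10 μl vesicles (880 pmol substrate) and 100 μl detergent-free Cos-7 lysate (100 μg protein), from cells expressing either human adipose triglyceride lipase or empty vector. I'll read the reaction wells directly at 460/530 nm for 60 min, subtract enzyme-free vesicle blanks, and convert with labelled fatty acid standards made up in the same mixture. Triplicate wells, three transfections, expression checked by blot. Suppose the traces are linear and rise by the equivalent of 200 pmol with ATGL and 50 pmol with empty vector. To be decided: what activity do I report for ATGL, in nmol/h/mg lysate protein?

The obvious calculation is 200 minus 50, giving 150 pmol attributable to ATGL in one hour. Dividing 0.15 nmol by 0.1 mg of lysate protein gives 1.5 nmol/h/mg.

Because nothing is extracted, could some of the rise be intact substrate getting brighter? NBD is sensitive to its surroundings, and lysate proteins or membranes could relieve quenching without hydrolysis. The enzyme-free blank would miss that. However, the empty-vector wells contain the same amount of Cos-7 lysate, albumin and vesicles, so any general brightening is included in their 50 pmol, along with endogenous lipase activity, and is subtracted. To distort the difference, ATGL expression would itself have to cause substantial brightening without cleavage. ATGL is a small fraction of the total protein, and simple binding would tend to plateau instead of rising steadily for an hour. Standards made in the same mixture account for the product's brightness, and the linear traces show that using roughly a quarter of the substrate has not slowed the reaction.

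The calculation holds. Report 1.5 nmol/h/mg lysate protein above empty vector, with the standard deviation across the three transfections.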